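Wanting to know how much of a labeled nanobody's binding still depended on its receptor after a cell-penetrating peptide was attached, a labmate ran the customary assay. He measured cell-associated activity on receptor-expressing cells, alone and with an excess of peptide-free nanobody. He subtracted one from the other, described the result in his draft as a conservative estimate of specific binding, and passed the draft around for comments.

Counts in such an assay come from tracer on the receptor and tracer held by other contacts with the cell. The peptide promotes those other contacts, and the nanobody portion may take part in them. Excess free nanobody can thus remove some of both, so a penetratin conjugate can appear blockable even on nominally receptor-negative cells.

The word "conservative" should therefore go. Displaced background pushes his number up, incomplete competition pushes it down, and he does not know which dominates.

He needs to repeat the assay with receptor-negative cells alongside, ideally a knockout, both blocked and unblocked. Cell amounts, concentrations and incubation conditions must match. He then calculates:

Specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells.

Similar blocked values on the two lines support the result. If the negative cells show no drop, his original arithmetic stands.

Support for this comes from a single nanobody, trace receptor has not been excluded, and the formula is unvalidated, so his own controls matter. Until he has them, the draft should say only "blockable binding."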